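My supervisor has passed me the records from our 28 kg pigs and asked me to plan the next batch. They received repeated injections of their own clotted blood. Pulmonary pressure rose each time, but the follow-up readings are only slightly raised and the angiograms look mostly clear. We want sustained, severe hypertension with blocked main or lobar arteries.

Records like these arise because pigs dissolve injected clot, reopening the vessels. I need a plug that lasts, and long silk alone provides one. I will flush in 15 cm size 0 strands individually with saline, 15–30 per session, going left, right, left at weekly intervals and sparing the right cranial lobe. I will stop above mean pulmonary pressures of 40, 45 and 50 mmHg respectively, or sooner for falling output, systemic hypotension or complete occlusion. Support is slim, so I must confirm the expected 50 mmHg four weeks on.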